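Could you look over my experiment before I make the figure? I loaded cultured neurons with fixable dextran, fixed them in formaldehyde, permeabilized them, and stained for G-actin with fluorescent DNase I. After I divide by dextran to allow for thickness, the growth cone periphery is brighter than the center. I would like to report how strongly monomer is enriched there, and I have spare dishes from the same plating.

Your reference region, the center, is packed with mitochondria, which bind DNase I but exclude dextran. Filament pointed ends bind the probe too.

Extract the spare cultures alive for 3–5 minutes with 1% Triton X-100 in cytoskeleton-stabilizing buffer containing phalloidin and taxol. Wash, fix, then stain and image as before. For each region, divide the mean background-subtracted DNase I signal in extracted cells by that in fixed-first cells, without using dextran. Report these residual fractions beside your enrichment. Limited evidence suggests the central fraction will be larger, in which case you are probably underestimating peripheral enrichment.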